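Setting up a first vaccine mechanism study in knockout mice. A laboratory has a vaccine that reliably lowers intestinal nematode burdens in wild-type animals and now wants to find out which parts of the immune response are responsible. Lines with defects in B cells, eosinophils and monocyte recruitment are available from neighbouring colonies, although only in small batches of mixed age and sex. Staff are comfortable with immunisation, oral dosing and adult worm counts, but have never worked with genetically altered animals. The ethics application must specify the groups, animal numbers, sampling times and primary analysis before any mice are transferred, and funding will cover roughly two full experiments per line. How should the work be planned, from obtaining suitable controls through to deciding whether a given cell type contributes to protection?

Test each line in its own four-group experiment, with knockouts and controls each given vaccine or adjuvant alone. Unvaccinated knockouts matter because the defect may itself change worm burdens. I would start with the B cell line, since antibody is a likely mechanism.

Ask each colony for wild-type littermates, which match background and microbiota. Failing that, use the same substrain and co-house females or exchange bedding for three to four weeks. Check backgrounds, as eosinophil-deficient lines are often BALB/c, which resists many nematodes better than C57BL/6. Obtain health reports, genotyping protocols and authorisation for genetically altered animals before transfer.

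Calculate numbers from your existing counts, powering for a meaningful loss of protection, such as half. Eight per group in each of two experiments, or 64 mice per line, is a reasonable starting estimate, though it may miss partial effects. Build each experiment from small batches containing all four groups, starting at 8 to 14 weeks old. Randomise within sex and litter, mix treatments within cages and count blind. Include a pilot infection of three or four unvaccinated knockouts per line, with daily weights and defined humane endpoints, because your usual dose may harm them.

Keep your established schedule. For H. polygyrus, a typical one is immunisation on days 0, 28 and 35, challenge on day 42, egg counts two and three weeks later, and worm counts at four weeks. Collect serum before challenge and at cull, regenotype every mouse, and confirm the defect by flow cytometry.

With H. polygyrus, unvaccinated mice with defective monocyte recruitment (CCR2 knockouts) can die with intestinal bleeding as larvae leave the gut wall. Risk may vary by colony, so watch the pilot for pallor, hunching and faecal blood on days 6 to 10 after challenge. Prespecify a fallback: sample that group and matched comparators on days 5 to 6 for larval establishment, then compare adult burdens between vaccinated genotypes, with wild-type adjuvant controls confirming infection.

Otherwise, specify the genotype by vaccine interaction on adult worm counts as the primary test, using negative binomial regression adjusted for batch and sex. Report survival and percentage protection with confidence intervals. Reproducibly weaker protection supports a contribution, whereas retained protection argues against an essential role only if the interval is narrow. Since knockouts have secondary defects, write a confirmation step into the application, such as immune serum transfer for B cells or depletion around challenge for eosinophils and monocytes. Pilot any clodronate depletion too, since with H. polygyrus it can cause fatal bleeding even in vaccinated mice.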